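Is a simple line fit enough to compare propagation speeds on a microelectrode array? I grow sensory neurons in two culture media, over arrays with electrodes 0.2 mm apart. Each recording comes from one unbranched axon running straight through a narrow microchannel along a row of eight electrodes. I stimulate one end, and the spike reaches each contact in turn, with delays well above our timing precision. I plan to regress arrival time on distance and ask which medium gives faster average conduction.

Best answer: Yes, use the line fit. Electrode spacing can distort a speed comparison when waves spread across a sheet and change direction between contacts. Averaging those directions makes complex waves appear flatter and faster, sometimes enough to swap the order of two groups. Your spike travels one way along a single straight axon, so the path is known and that cancellation cannot occur. You do not need finer recordings for this question. Take the reciprocal of each time-versus-distance slope, summarize by axon, and compare the media with independent cultures as your replicates.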